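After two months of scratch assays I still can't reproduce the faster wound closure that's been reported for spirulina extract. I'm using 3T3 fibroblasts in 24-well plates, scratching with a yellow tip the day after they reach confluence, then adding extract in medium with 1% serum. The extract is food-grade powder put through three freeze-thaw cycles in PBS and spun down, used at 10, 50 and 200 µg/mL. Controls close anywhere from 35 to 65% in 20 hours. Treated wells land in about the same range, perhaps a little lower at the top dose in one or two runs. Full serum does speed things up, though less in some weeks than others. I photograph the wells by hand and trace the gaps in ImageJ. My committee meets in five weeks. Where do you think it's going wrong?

Most likely, assay noise is hiding any effect, since controls span 30 percentage points and even serum varies.

Uneven scratches and mismatched fields are my first suspects. Use silicone gap inserts, photograph marked positions and measure area covered, blinded. Next, standardise passage, seeding and serum lot, and preincubate overnight in 1% serum.

Spend one week comparing only 1% and 10% serum. Once they separate reliably, run three independent experiments with six wells per condition. Use fresh, filtered extract protected from light, checking phycocyanin at 620 nm and viability at 200 µg/mL. If viability drops, growth-medium residue may be responsible, so compare powder washed twice in isotonic medium before freeze-thawing, checking that the phycocyanin hasn't washed out too.

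Check the original protocol's extraction and serum level too, because its effect may reflect proliferation. If serum works and extract doesn't, you have a defensible negative result for your committee, with a second powder as the next step.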